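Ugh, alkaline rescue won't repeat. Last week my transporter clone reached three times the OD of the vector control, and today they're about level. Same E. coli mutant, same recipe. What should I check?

My first bet is the medium's actual pH, since a shift of 0.2 units near the mutant's growth limit can erase the difference. Compare the raw ODs from both runs. If the vector improved, the selection got weaker. If the clone got worse, suspect expression or overly harsh conditions.

Measure fresh and spent medium at growth temperature. Alkaline medium absorbs CO2, cells acidify it when given sugar, and Tris drops about 0.3 units between room temperature and 37 °C. Also check whether anyone swapped NaOH and KOH, because sodium strongly affects alkaline sensitivity. If your recipe has no added KCl, extra potassium from KOH or a new lot of yeast extract could also help the vector control tolerate alkali.

Next comes inoculum and timing, since a dense starter or late reading lets the control catch up. After that, consider a suppressor in the control, or stale inducer or a damaged plasmid in the clone. Fresh inducer, fresh antibiotic and retransforming verified plasmids into the frozen host stock cover those.

For the repeat, start three colonies each at OD 0.02 from matched neutral precultures. Use freshly buffered medium at your usual pH and 0.2 units either side, plus pH 7, and follow growth curves with a known antiporter alongside. Include last week's medium if any remains. If the positive control rescues and your clone doesn't anywhere in that range, treat last week's result as unconfirmed.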